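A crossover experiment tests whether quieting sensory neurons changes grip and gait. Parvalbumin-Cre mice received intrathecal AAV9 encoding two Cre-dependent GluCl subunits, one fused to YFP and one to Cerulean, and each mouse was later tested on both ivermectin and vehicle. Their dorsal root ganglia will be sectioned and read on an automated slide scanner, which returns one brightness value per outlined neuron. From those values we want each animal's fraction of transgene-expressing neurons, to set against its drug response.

Start with what the scanner records. A negative neuron gives background, B, and a positive neuron gives B + S, where S is specific signal. For any cutoff,

observed fraction = p × d + (1 − p) × f,

where p is the true fraction, d is the chance that a positive cell clears the cutoff, and f is the chance that a negative one does.

If S is small relative to the spread of B, no cutoff makes d high and f low together. That can happen with tagged GluCl after intrathecal delivery, even with anti-GFP staining, perhaps because a channel fusion accumulates less than soluble GFP. The count then follows the cutoff and probably runs low. We therefore need an S that is independent of protein abundance, which amplified in situ hybridisation for the tag's mRNA supplies.

1. Before culling, obtain an RNAscope kit, control probes and an eGFP probe. It recognises YFP and Cerulean, but check recoded tags.
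2. Cut fixed cryosections under RNase-free conditions. Apply hydrogen peroxide and protease, then hybridise for two hours at 40°C.
3. Treat matching sections identically with the negative-control probe to measure B, and with the positive-control probe to verify RNA quality.
4. Amplify, develop with a tyramide fluorophore, costain neurons and scan at fixed settings.
5. To keep f small, set the cutoff at mean(B) + 2 × SD(B).
6. Divide neurons above it by neurons scored, sampling roughly 300 or more per mouse.

Expression without Cre also produces S, so measure leak in Cre-negative mice given the same viruses. Uninjected tissue has no vector to leak. Check that positives have the expected sizes, and probe the cord for spread.

Because both tags contribute to S, the fraction means mRNA for either subunit and does not establish working channels. The evidence for low d with antibodies is only qualitative, so compare both stains on neighbouring injected sections if you want to test it.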